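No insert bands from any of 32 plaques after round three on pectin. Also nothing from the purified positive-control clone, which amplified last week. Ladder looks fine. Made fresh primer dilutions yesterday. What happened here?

The PCR itself has almost certainly failed, and yesterday's primer dilutions are the prime suspect. Your purified control worked last week, so this result says nothing yet about the pectin selection. Even empty phage should give a small band with flanking primers, and the visible ladder largely clears the gel and stain.

The usual slips are diluting too far, picking the wrong stock, putting the same primer in both tubes, or pipetting from a stock that wasn't fully thawed and mixed. Remake both at 10 µM, using 10 µL of 100 µM stock plus 90 µL of fresh nuclease-free water, and use them at 0.2 to 0.5 µM final. The next most likely cause is a component left out of the master mix, or bad polymerase or dNTPs. After that comes a wrong or edited cycler program, so check the run log.

Before repeating all 32, test just the control template with yesterday's primers, remade primers, and last week's dilutions if you have any. Add a template and primer pair known to work in your lab, plus a no-template control. If only yesterday's primers fail, bin them. If they all work, it was a one-off setup error. If only the unrelated pair works, try a fresh aliquot of control template, then reorder the primers. If everything fails, replace the polymerase, buffer and dNTPs and try another cycler.

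Keep the plaque picks at 4°C, where they will be fine while you sort this out. Once the control is back, try four of them before doing the rest. If those alone stay blank, suspect inhibition from agar or too much lysate, and use 1 µL of a tenfold dilution, heated at 95°C for five to ten minutes, in a 25 µL reaction. Allow enough extension time for your longest inserts, about a minute per kilobase with Taq.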